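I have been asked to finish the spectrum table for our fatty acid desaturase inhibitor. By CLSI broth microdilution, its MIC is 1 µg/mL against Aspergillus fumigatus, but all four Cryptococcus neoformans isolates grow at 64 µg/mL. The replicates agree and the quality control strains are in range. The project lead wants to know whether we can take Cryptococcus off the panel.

Those plates sat in air, at about 0.04% CO2, while tissue has about 5%. CO2 remodels cryptococcal membranes, and a desaturation inhibitor that looks inactive in air can work at host levels. Our replicates all shared one atmosphere, so their agreement cannot settle this.

I need paired plates, one in air and one in 5% CO2. I will dilute the compound twofold from 64 to 0.125 µg/mL in RPMI 1640 with 165 mM MOPS at pH 7, without serum or Tween 80. One suspension will seed both at 1,000 cells/mL, 200 µL per well, under gas-permeable seals. After 72 hours at 35°C, I will check pH and control growth, then read complete inhibition against each plate's own drug-free wells.

The shift is the air MIC divided by the CO2 MIC, and I will trust it if it is reproducibly fourfold or more. The precedent is thin, so our compound may not shift. Cryptococcus stays if its CO2 MIC approaches the Aspergillus value, and loses priority if both plates are negative.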